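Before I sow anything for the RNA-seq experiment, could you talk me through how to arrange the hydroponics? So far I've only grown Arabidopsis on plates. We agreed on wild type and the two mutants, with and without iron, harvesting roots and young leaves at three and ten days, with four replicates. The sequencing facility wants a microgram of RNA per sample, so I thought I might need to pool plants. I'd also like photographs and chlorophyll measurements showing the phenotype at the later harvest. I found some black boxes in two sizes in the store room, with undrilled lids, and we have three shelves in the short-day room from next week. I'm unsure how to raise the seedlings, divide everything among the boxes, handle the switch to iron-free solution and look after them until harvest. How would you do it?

I would use 16 boxes: two iron treatments, two harvests and four replicates, with all three genotypes in each. Choose the size holding 18 plants about 4 cm apart, ideally in about 7 litres (400 ml each), though 3 to 5 litres should still give clear symptoms. Match volume and plant number across boxes. Crowding weakens chlorosis, probably because each plant gets less manganese and zinc, which iron-starved roots take up in excess and which deepen the yellowing.

1. Drill the lids for cut-off microtubes, then acid-wash and rinse everything.
2. Fill the tubes with 0.7% agar, sow twice what you need, and chill for three days.
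3. Germinate under a clear cover, with the agar touching quarter-strength Hoagland solution containing 25 µM Fe-EDTA and 1 mM MES at pH 5.7. Uncover gradually during week two.
4. Renew weekly, then twice weekly with gentle aeration from week three. From then on, use full-strength manganese and zinc in every box, since diluting both also weakens chlorosis.
5. At four to five weeks, rinse roots and tubes in purified water and move into clean boxes with or without iron, handling controls identically.
6. Harvest at the same hour each time, pooling four plants per genotype and freezing roots and young leaves separately in liquid nitrogen. That gives 96 samples, and 50 mg each normally supplies ample RNA.
7. At day ten, photograph the remaining two plants per genotype, then extract young-leaf chlorophyll in 80% acetone.

Practise an extraction on spare roots beforehand. If either mutant affects root secretions, give each genotype its own small boxes at the same volume per plant, because wild type could rescue it.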